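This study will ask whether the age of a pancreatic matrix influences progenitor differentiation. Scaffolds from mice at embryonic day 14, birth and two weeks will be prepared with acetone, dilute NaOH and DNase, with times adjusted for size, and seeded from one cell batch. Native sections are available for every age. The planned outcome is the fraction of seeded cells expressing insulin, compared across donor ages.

Scaffold preservation will be established before any age effect is interpreted. The youngest matrices can collapse despite shortened extraction, which would confound donor age with structural damage.

Fresh, intact organs will therefore be crosslinked before acetone. They will be agitated for 5 minutes at room temperature in freshly prepared 5 mM EDC carbodiimide in 0.1 M MES, pH 4.7, then rinsed thoroughly. Two-week tissue needs this less but will receive it for comparability. Each age will also have uncrosslinked controls.

Because preservation has only been shown qualitatively, a blinded observer will compare each batch with native tissue. Entry into the main analysis will require open acinar and ductal spaces, continuous laminin and collagen IV, and removal of nuclei, cytoplasm and E-cadherin.

For each scaffold, insulin-positive cells will be divided by total cells counted, and ages will be compared with litter as the replicate. Surface and internal cells will be reported separately, since most will probably stay outside. Conclusions will be exploratory, as differentiation on these scaffolds and stiffness changes are untested, and most sulfated glycosaminoglycans are lost.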